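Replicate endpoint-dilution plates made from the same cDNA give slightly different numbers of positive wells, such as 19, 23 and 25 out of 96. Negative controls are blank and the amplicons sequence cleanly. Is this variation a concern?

No, that is normal sampling variation. With an average of about 22 positives out of 96, chance alone gives a standard deviation of about four wells, so most plates should fall between 14 and 30.

Your pooled rate is 23% positive, which is below the usual 30% ceiling and means about 87% of positive wells started from a single template. Keep this dilution, pool the results, and continue excluding any sequences with mixed peaks. I would only investigate if counts repeatedly fell outside that range or drifted steadily downwards, which can happen when dilute cDNA is repeatedly thawed.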